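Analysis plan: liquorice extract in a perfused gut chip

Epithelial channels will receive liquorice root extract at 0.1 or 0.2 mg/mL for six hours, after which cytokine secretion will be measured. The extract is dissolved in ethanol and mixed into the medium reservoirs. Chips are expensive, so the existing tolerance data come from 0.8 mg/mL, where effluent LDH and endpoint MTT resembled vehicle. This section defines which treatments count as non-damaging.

Membrane leakage can peak at intermediate doses of an ethanolic extract, possibly because harmful constituents precipitate higher up. Although evidence is scant, we will therefore measure six-hour effluent LDH at both working doses and three further halvings, holding ethanol constant and omitting 0.8 mg/mL to save chips. Only doses below the first exceeding 10% of vehicle-corrected full lysis will qualify, whatever MTT shows. Cell-free reservoir mixtures will have their absorbance read before and after brief centrifugation, with a proportional loss that rises with dose indicating precipitation.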